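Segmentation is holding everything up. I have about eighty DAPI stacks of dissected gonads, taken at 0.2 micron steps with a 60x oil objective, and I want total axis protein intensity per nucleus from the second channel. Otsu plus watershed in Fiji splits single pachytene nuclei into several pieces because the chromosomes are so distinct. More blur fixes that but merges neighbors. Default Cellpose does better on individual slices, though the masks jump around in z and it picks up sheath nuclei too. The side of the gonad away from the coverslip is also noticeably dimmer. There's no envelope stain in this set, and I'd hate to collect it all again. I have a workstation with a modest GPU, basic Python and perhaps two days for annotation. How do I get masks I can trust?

I'd fine-tune Cellpose on your own images and measure only the layer of nuclei nearest the coverslip. You shouldn't need to collect anything again.

1. Prepare a segmentation copy of the DAPI channel. Downsample xy to about 0.2 microns per pixel, giving roughly isotropic voxels, and blur lightly. Pachytene nuclei will be around 20 pixels across. Keep the original axis channel for measurement.
2. Spend the first day correcting masks in the Cellpose GUI on 50 to 100 crops from about ten gonads, including xz and yz views. Outline each whole nucleus, including the gaps between chromosomes. Label every germ nucleus in each crop and leave sheath nuclei as background. Retrain every ten to twenty crops so corrections get quicker.
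3. Run in true 3D mode with a fixed diameter, which should reduce the jumping in z. Crop to pachytene if GPU memory is tight. If 3D remains poor, try 2D predictions with a stitch threshold around 0.3 to 0.5.
4. Filter by volume and shape with scikit-image, discard nuclei cut by the stack edges, and remove remaining sheath nuclei by hand. Rescale the labels with nearest-neighbor interpolation and use expand_labels by about 0.2 microns to catch peripheral axes.
5. Use the second day to validate on gonads excluded from training, covering every condition. Count splits, merges and misses, and compare intensities against 30 or so hand-corrected nuclei. I'd aim for under 5% splits and merges, and intensities within about 10%, with no bias between conditions.
6. Sum the raw axis signal and subtract local background multiplied by mask volume. Plot the result against depth to check for residual dimming, and treat gonads as your replicates. Avoid dividing by DAPI, since the channels attenuate differently.

If masks remain unreliable, click the centers of 20 to 30 stage-matched nuclei per gonad in napari and run a seeded watershed with a radius limit. One seed per nucleus largely removes both splitting and merging.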